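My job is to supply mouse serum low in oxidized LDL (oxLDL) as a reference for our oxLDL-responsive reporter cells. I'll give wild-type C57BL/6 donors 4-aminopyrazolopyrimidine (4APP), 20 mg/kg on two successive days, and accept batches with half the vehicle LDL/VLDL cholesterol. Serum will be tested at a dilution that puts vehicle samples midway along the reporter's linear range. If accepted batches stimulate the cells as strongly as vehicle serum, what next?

Saturation is the first thing anyone would suggest, but in the middle of the linear range a real halving should show. I should look instead at my acceptance test, which measures a parent material although the user responds to a derivative. Such a test works only while the amount of derivative per unit of parent is constant, and the treatment itself may change that.

With 4APP it apparently does. The evidence is sparse and the reason unsettled, but the LDL left in wild-type mice can be almost twice as oxidized. Half as much LDL at twice the oxidation gives the original oxLDL concentration. I'd be labelling serum as depleted when it wasn't, then troubleshooting cells that were telling the truth.

So I need to accept batches on oxLDL per mL. At each bleed I'll put a separate portion into EDTA and antioxidants, then dot equal plasma volumes for apoB and for oxidized phospholipids, using antibody E06, with native and oxidized LDL as standards. The pass mark must lie below what assay error and donor variation could produce.

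If the batches fail, I'll go after oxidation as well. Donors lacking the oxidase Nox2 have less oxLDL, and 4APP can lower oxLDL-dependent serum activity in them. Since losing Nox2 has other effects, their serum needs a matched control from vehicle-treated knockouts. Finally, I'll add back oxidized or native LDL at equal apoB, checking the native batch for oxidation first. Only the oxidized preparation should restore the reporter signal.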